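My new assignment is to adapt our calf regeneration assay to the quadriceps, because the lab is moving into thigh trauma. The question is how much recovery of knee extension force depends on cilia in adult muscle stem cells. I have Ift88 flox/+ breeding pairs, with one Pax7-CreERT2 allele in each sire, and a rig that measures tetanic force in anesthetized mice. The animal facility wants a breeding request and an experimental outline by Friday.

Force returns after injury as stem cells rebuild damaged fibers, and those cells need Ift88 to make cilia. In Cre-positive pups from my cross, tamoxifen will leave them with two, one or no working copies. One copy can already mean fewer cilia and poorer repair, so my most important decision is to keep flox/+ animals out of the controls.

Including them would multiply the effect by (1 − ph), with p their fraction of the controls and h their deficit relative to knockouts. Here p would be 2/3. Supposing h is 0.5, I would see two thirds of the effect and need about 2.25 times as many mice per group.

1. I will use Cre-positive +/+ littermates as controls and Cre-positive flox/flox mice as knockouts, keeping Cre-positive heterozygotes as a separate dosage group. All will get tamoxifen.
2. I will measure force before injury and on days 7 and 14, normalizing within each mouse.
3. I will run a pilot to estimate the SD and the difference between groups, since controls may also remain below baseline.
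4. I will calculate n ≈ 16(SD/difference)² for 80% power at 5% significance. Each essential genotype is one pup in eight, so an SD equal to the difference would mean 16 per group and about 128 pups.
5. I will stain about 20 isolated, uninjured fibers from each of at least four mice per genotype for PAX7, detyrosinated tubulin and FOP. FOP marks the base even without a cilium, so I will require a tubulin-positive shaft.
6. I will score cilia as absent, under 1 µm or longer, compare percentages per mouse, and estimate h as (control − heterozygote)/(control − knockout) for both ciliation and force.

The heterozygote deficit rests on sparse evidence, and its extension to quadriceps is only plausible. My measurements will help establish its size, but a nonsignificant result from a few mice will not justify merging groups.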